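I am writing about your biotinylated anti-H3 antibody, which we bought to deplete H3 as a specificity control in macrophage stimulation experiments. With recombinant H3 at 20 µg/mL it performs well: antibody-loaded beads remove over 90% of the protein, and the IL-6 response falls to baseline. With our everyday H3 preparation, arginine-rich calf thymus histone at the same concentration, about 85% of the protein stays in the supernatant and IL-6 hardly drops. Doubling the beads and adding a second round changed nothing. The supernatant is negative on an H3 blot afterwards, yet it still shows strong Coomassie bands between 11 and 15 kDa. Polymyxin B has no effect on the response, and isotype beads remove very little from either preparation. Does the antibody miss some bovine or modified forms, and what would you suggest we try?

The antibody is most likely working, and what remains is other histones. Arginine-rich calf histone is named for its amino acid content and can be mostly H4, H2A and H2B, all running at 11 to 15 kDa, with little H3. Your negative blot and the lack of further depletion suggest that H3 is at most around 15% of this lot, or 3 µg/mL in your assay. Bovine and human H3 are essentially identical, so species is an unlikely explanation.

A modified form could escape both beads and blot if you used the same antibody for each. To check, reprobe with an independent antibody against the H3 C-terminus. Run input, supernatant and bead eluate on a 15 to 18% gel beside recombinant H3, and blot for H4, H2A and H2B too, using a 0.2 µm membrane to retain them. Mass spectrometry can establish your lot's composition, but cross-check it against the gel, because H3's short tryptic peptides can be undercounted.

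The remaining IL-6 response probably comes from those histones, with H4 the first candidate. Test them individually as low-endotoxin recombinant proteins, or deplete H4 next. Polymyxin B argues against LPS, but if activity survives thorough proteinase K digestion, look for a nonprotein contaminant.

For H3-specific claims, use recombinant H3 with your existing depletion control. Describe results from the calf material as responses to mixed core histones, with the mass concentration and lot number, including earlier experiments labeled H3.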